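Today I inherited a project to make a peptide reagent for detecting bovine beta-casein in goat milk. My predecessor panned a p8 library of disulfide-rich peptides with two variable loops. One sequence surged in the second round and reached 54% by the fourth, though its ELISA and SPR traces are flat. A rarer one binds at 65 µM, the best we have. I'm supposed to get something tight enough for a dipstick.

That early surge stands out when even our best binder is so weak. Multivalent panning could be enriching binding below both detection limits, so dismissing the leader might cost me my best parent. I'll provisionally keep both. I'll challenge the leader's phage with the confirmed peptide, then select a pool of single-position NNK variants covering all non-cysteine residues. If recovery and preferences don't depend on casein, I'll stop. If they do, I'll fix its two selected loops and randomize each remaining loop separately, keeping p8's avidity until improved clones are detectable on p3.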